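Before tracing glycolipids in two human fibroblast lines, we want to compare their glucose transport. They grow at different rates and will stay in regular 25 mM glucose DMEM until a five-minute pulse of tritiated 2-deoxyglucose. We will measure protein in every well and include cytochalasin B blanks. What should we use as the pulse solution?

Most people would worry about unequal cell numbers, but your protein measurements cover that.

A subtler question is whether to remove a nutrient to favor a tracer. Doing so can depress any readout that needs sustained, well-supplied biosynthesis. Fibroblasts labeled for hours with ¹³C₆-galactose reportedly make much less labeled glycosphingolipid when glucose is restricted, probably because synthesis slows. Your later tracing should therefore keep 25 mM glucose, and count the dominant M+12 forms of lactosylceramide and GM3.

This pulse, however, lasts five minutes in freshly fed cells and requires only uptake and phosphorylation. Glucose also competes directly with your tracer for transport. Use the standard glucose-free, HEPES-buffered saline. Rinse with warm buffer, pulse, stop with ice-cold washes, subtract the blanks and divide by protein.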